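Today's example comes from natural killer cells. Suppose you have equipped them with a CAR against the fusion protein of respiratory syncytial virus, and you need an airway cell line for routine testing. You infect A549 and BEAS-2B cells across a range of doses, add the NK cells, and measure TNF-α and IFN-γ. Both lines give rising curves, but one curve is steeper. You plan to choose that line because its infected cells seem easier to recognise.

What if that line simply releases more virus? The fusion protein covers the viral envelope, so free particles may engage the CAR without any contact between cells. This can happen with CAR T cells. Whether your NK cells behave likewise is something you must test.

Plate 50,000 NK cells per well with no airway cells. Add either medium or purified virions spanning 0.5 to 8 infectious units per cell, then collect supernatant after 24 hours. Treat unmodified and irrelevant-CAR cells identically, and include PMA with ionomycin to show that all three can respond. Secretion restricted to the antiviral CAR points to particle recognition.

Next, use qPCR to count released genomes from each line at every dose. If matching amounts of virus alone give similar cytokine levels, the steeper curve could reflect virus output.

Choose your line on evidence that concerns the cells themselves, namely fusion protein staining on intact cells together with CAR-dependent lysis. NK cells kill some targets naturally, so judge that lysis against your control NK cells.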